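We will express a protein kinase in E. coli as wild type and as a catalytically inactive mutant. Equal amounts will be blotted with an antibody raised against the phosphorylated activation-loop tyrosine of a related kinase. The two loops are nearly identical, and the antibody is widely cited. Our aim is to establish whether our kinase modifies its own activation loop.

A band confined to wild type will be reported as tyrosine autophosphorylation, residue unassigned. The inactive mutant lacks autophosphorylation everywhere, so binding to any other phosphotyrosine would look identical, whatever the loop similarity or citation record.

We will therefore express the target tyrosine-to-phenylalanine mutant in parallel and also probe all three proteins for total protein and general phosphotyrosine. We will name the residue only if this mutant loses the band while still autophosphorylating elsewhere. If it keeps the band or appears inactive, assignment will require tandem mass spectrometry.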